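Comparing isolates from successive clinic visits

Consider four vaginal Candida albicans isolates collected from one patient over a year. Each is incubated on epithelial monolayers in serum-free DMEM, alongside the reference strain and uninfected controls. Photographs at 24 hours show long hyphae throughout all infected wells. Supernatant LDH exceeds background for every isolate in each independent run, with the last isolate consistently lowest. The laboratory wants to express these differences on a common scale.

Keep these data and normalize them in the usual way, as 100 × (isolate − uninfected)/(reference − uninfected), using controls from the same plate. A change to RPMI-1640 is called for when isolates fail to filament in serum-free DMEM, as most vaginal isolates do, and consequently seem harmless beside a working reference. Here, all four formed long hyphae and produced repeatable damage, so that failure has not occurred. Report each mean with its variation between runs, and describe the last isolate as the least damaging under the stated conditions.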